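At first glance, ionic-liquid droplets on a carbon-coated slide seem to show how the liquid wets carbon. At high doses they may be sitting on the support, because the liquid has shifted the coating. Confirming coverage beforehand doesn't help, and replicates share the fault.

My other reading concerned membrane bulges on antibiotic-treated bacteria. Perfusion breaks some loose, and these linger without growing, probably accounting for some apparent protection against bursting. Both measurements assume an attachment that the experiment itself can undo.

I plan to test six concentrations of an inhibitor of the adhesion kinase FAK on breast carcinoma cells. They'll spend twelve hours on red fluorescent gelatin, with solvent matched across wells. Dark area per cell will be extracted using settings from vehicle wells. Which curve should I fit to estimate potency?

The gelatin is my carbon film, and changing adhesion could change the load on it at each dose. If cells pull it aside, I'd overestimate digestion in those wells and might fit a weak or U-shaped response to mechanical damage.

For this drug and these cells, that's only a suspicion. But knocking down the related kinase Pyk2 can make primary glioblastoma cells tear gelatin that withstands controls, probably through greater tension. So the curve must wait until I've viewed raw images at every dose. I'll mark sharp gaps with bright, bunched margins blind, and score them as a separate outcome, like the detached bulges. For doubtful gaps I'll repeat with the metalloprotease inhibitor GM6001, which should suppress digestion and leave tearing. Then I'll exclude tears and folds, threshold the rest, divide by nuclei in those regions, and fit only doses that remain scorable.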